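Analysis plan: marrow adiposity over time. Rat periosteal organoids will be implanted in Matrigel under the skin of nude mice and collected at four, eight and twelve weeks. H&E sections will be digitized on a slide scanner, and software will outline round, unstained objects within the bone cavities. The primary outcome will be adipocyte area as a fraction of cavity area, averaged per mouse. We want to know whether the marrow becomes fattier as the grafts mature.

The software's output will be labeled vacuolar area, because shape cannot establish fat here. At eight weeks, such grafts contain adipocyte-like vacuoles that lack perilipin staining, and their vacuoles are also negative with Oil Red O. We will check for the same at each harvest.

Before embedding, part of every fixed graft will be reserved for frozen sections, away from ethanol and xylene. Fatty marrow will be processed identically as a positive control. Adjacent sections will receive Oil Red O and a perilipin antibody recognizing rat and mouse.

Spaces with both a positive rim and lipid will count as adipocytes. Those with lipid alone will be listed as possible oil cysts or fat necrosis. Those with neither will be recorded as non-adipocytic, provided the control works. Residual Matrigel is their likely source, but these stains cannot identify it, and undetected lipid remains possible. A failed control or perilipin alone will prompt a processing review and repeat.

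The time comparison will use confirmed adipocyte area divided by cavity area, both measured on the frozen sections.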